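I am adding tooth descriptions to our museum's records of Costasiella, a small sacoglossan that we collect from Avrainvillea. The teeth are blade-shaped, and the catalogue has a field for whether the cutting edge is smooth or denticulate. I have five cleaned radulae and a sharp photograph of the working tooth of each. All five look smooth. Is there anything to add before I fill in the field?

Yes, examine the other teeth. In the related Elysia, an old descending tooth can bear denticles while the working tooth has none. Your genus needs its own check.

Mount each radula sideways and use scanning electron microscopy on every accessible, fully formed tooth in both limbs. Record each position as denticulate, smooth or unscorable, tilting before you accept smooth. Catalogue denticulate teeth out of scorable teeth for each limb. Enter "smooth" only if neither limb shows denticles. If both states appear, record both, and do not identify specimens by this feature alone.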